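## A trace of doxycycline gives full arrest, and cultures regrow after washing

In bloodstream-form *Trypanosoma brucei*, RNAi against the coat protein VSG gives maximal growth arrest with just **300 pg/ml (0.3 ng/ml) doxycycline**. After a 12-hour pulse at this dose and a wash, cultures regrow, although from only a small minority of cells. Tetracycline gives comparable arrest at about 2 ng/ml, but with more variable results. The routine 1 µg/ml tetracycline is 500 times what is needed.

This matters whenever you wash out the inducer to ask whether a tetracycline-inducible knockdown is reversible. The low dose likely permits recovery because too little remains after washing to sustain RNAi. If so, carryover from a routine dose could make a reversible arrest look permanent.

## Pulse at the lowest fully arresting dose

This procedure works, although it is not known to give better recovery than tetracycline or a higher dose.

1. Titrate doxycycline to the lowest dose that gives maximal arrest. A reasonable series is 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml, alongside your routine induction.
2. Induce at that dose for 12 hours.
3. Wash the cells and resuspend them in medium without inducer.
4. Follow growth and target mRNA for at least three days. After VSG knockdown, growth resumes after about a day and mRNA is normal within about two and a half days, so an early lag does not mean permanent arrest.

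## What regrowth means

Reinduce recovered cultures with 1 µg/ml tetracycline. Cultures recovered from VSG knockdown arrest again, which is good evidence against resistant mutants.

Also plate tenfold dilutions at washout alongside washed, uninduced cells. Roughly 30-fold fewer cells form clones after VSG knockdown than without induction, possibly because the knockdown itself damages many of them. Regrowth likely comes from arrested cells resuming division, although it could instead come from a few that never fully arrested.

## Setting the dose for another clone or target

These doses and timings are known to hold for one VSG RNAi line and a 12-hour pulse. For any other clone, target or pulse length, treat 300 pg/ml doxycycline as the first thing to try and check it.

Run the titration, wash half of each culture at the end of the pulse, and count both halves for at least three days. Use the lowest dose that keeps the unwashed half fully arrested, and call an arrest permanent only once you have confirmed that washing ended the induction.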